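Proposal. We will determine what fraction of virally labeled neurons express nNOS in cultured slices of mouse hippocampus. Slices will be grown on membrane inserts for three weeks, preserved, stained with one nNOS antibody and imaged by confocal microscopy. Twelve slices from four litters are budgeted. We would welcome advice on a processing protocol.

Review. The open choice matters, because cells will be classified by one binding reaction after chemical treatment. Treatments that obstruct a recognition site make intact protein disappear from the count. Amyloid researchers meet something similar when an added polymer leaves fibrils plentiful but their indicator dye dim, possibly by coating the places where it binds.

Here the antibody takes the dye's role, and the fixative may take the polymer's. In tissue taken directly from mice, customary 4% paraformaldehyde conceals nNOS in many labeled hippocampal neurons, probably through epitope masking. I suspect that cultures will suffer too, which would make the virus seem less selective than it is.

I recommend brief fixation in 1% paraformaldehyde in 0.1 M phosphate buffer, pH 7.4. Do not simply give 4% for less time. Pilot several durations, keeping the shortest that holds morphology and reporter signal, and stain sister slices fixed at 4% in the same batch. If the concern applies, the 1% slices should show more overlap. Use thin optical planes, since pyramidal dendrites may also stain, and describe the somatic fraction as a lower limit, because nNOS may appear only in a cell's processes.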